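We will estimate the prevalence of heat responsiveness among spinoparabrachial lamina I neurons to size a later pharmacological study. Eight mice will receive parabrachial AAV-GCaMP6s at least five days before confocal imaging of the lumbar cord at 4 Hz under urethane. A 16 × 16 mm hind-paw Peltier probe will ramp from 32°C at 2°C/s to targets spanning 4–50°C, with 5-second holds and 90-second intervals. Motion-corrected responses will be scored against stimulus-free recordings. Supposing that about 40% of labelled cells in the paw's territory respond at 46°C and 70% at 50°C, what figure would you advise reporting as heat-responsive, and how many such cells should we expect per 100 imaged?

The rise from 40% to 70% over four degrees is what you would expect from neurons with a spread of noxious heat thresholds. The 46°C figure therefore misses many heat-responsive cells, and with no plateau yet visible, even 50°C may miss some. The skin's nerve endings also lag behind the probe during a short hold, so either percentage belongs to this particular stimulus.

A heat trial differs from a stimulus-free recording in more than heating, because it ends with cooling back to 32°C. Lamina I contains cooling-sensitive projection neurons, and your blank recordings would not cancel their response to that return. To explain the extra 30 percentage points, however, those cells would have to ignore a 14°C fall yet respond to an 18°C fall ending at the same temperature. Recruitment by stronger heat is much likelier. Some contamination of both figures is possible, but at 4 Hz you can readily exclude it by requiring responses to begin during the ramp or hold.

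The denominator also matters. Your percentages describe labelled cells in the paw's territory, so they transfer only to fields chosen in the same way. Cells with receptive fields outside the probe's contact area will look unresponsive whatever their tuning. If a quarter of the imaged cells lay outside the territory, for example, the yield would fall to about 53 per 100. Keep silent labelled cells in the count, since selecting cells by activity would inflate the estimate.

I would report that about 70% of labelled neurons in the paw's territory respond to a 50°C, 5-second stimulus under urethane, with 40% at 46°C alongside. Expect about 70 heat-responsive cells per 100 imaged in that territory if the drug study uses the same 50°C protocol, and plan on about 40 if it uses 46°C for repeated testing.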